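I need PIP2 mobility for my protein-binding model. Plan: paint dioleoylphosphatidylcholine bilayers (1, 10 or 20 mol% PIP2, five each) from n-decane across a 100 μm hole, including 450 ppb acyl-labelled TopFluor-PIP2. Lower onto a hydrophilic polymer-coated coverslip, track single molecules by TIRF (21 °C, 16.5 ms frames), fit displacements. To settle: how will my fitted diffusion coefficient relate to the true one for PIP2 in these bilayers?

The fitted coefficient should be a good estimate of the true one for PIP2 in these bilayers, roughly a few µm²/s.

Could the dye on the acyl chain disturb packing or make the probe clump? At 450 ppb, only about one lipid in two million is labelled, or roughly one per square micrometre. That is far too little to alter bulk fluidity or drive dye aggregation. Each tracked molecule does carry its own dye, but diffusion in a fluid bilayer depends mainly on membrane viscosity and only weakly on the size of a lipid-scale object. TopFluor is small and hydrophobic, and it leaves the charged headgroup intact. Dioleoylphosphatidylcholine at 21 °C is also about 40 degrees above its melting transition, so there is no ordered host phase for the label to avoid.

Steps should be roughly half a micrometre per frame, well above localisation error. I will fit with the usual offset for localisation error and motion blur, and use the mean and spread of the five bilayers at each composition in the model.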